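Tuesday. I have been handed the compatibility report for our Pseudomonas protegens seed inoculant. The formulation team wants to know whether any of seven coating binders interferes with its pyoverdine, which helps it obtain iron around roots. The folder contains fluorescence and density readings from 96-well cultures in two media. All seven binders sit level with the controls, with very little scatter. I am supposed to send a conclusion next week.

My first impulse is to clear all seven. But what has actually been varied? Every culture grew in a well. If poor aeration kept the controls from making much pigment, I could be missing a substantial reduction, however small the scatter. I know of little evidence for this outside one P. aeruginosa strain, so I need to find out for our organism.

The essential job is a repeat in flasks only one-tenth full. I'll use 10 mL in 100 mL at 180 rpm, with every binder at the highest screened dose that allowed normal growth. Parallel plates will share the inoculum, solvent, temperature and one original medium. I need three independent cultures per condition, separate controls for each vessel, and growth curves to align sampling.

The binders may be cloudy, so I'll subtract binder-only blanks before dividing supernatant fluorescence by density. Then I'll calculate R, treated over control, with an interval for each vessel. The percentage lost is 100 × (1 − R).

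Dimmer controls in wells would suggest that the plates were limiting. If a binder responds only in flasks, I'll report both results and test a range of doses there.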